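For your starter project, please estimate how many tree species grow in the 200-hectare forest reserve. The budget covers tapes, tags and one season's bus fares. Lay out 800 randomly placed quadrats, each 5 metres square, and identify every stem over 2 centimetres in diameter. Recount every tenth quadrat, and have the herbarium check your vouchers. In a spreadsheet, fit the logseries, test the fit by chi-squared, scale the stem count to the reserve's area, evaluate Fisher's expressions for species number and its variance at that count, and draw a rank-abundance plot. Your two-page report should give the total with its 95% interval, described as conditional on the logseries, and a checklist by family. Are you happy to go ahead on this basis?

My quadrats would cover two hectares, or one per cent of the reserve, so I would be extrapolating a hundredfold in stem number. The logseries could misdescribe the rarest species, and chi-squared would have little power to reveal that, but the report openly makes its answer conditional on the model. Recounts and checked vouchers should contain counting and naming errors. Trees also clump, unlike the independently caught individuals the model imagines, although many small, random quadrats should soften the effect on my estimate.

The interval troubles me more. Fisher's variance describes how the species count would fluctuate between collections of a given size from the same community. If I insert the reserve's stem count, I am treating half a million stems, say, as a collection I had actually examined. In reality, alpha would come from about five thousand, and its error would be magnified by the extrapolation.

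I can see the problem in the formula, which levels off at about alpha times the natural log of two. With alpha at 50, I would report roughly 460 species, plus or minus 12, and get almost the same margin whether I had surveyed eight quadrats or eight hundred. Yet about half those species would never have been seen. I am confident that this risks a much too narrow interval even if the logseries is exactly right, so calling it conditional would not protect the reader.

I am happy to go ahead with the fieldwork and point estimate, but I would change the interval calculation. I would divide the quadrats randomly into twenty groups, omit each in turn, and recalculate the stem total, alpha and species total. To the resulting jackknife variance I would add the predicted number of unseen species, as an approximate Poisson allowance for their scatter around the model. That gives a more defensible 95% interval, still conditional on the logseries, without another bus fare.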